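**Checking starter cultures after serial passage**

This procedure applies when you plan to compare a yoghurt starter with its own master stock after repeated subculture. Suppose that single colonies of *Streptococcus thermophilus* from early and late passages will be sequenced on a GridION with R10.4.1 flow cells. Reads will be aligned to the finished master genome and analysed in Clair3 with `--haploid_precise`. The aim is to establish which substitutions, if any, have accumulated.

1. **Start with read mapping at around 100×.** Leave in repeats that long reads place uniquely, because they can hold changes that short reads miss.

2. **Make initial calls with `--haploid_precise --no_phasing_for_fa`.** Quality 30 and allele frequency 0.9 are Illumina conventions, so lower them as each caller requires. About 0.66 is a reasonable opening frequency.

3. **Never certify a colony as unchanged from Clair3 alone.** Check the alignment with PACU or BCFtools. This is the most important rule here. In *Klebsiella pneumoniae* ST323 R10.4.1 reads, some solid SNPs receive a heterozygous label and are erased by `--haploid_precise` with no message. The effect is not established in starter cultures, but it would make a drifting line appear stable.

4. **Repeat Clair3 without `--haploid_precise` on a few colonies.** This exposes what the option removes. Tabulate heterozygous positions that the second program accepts, with their depth, mapping quality and base counts per strand, so that you can separate convincing substitutions from noise.

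5. **If substitutions are being erased, try a joint recount first.** Collect candidates from both programs and every passage, then count bases at those positions in all samples, including the master. Both programs must contribute, since a mutation erased from every descendant that carries it leaves no Clair3 record to revisit.

6. **Put back only clear variants.** Require the new base to dominate both strands, at normal depth, in uniquely mapped reads. Enter N for uncertain positions or settle them by Sanger or Illumina sequencing. Letting all heterozygous records through may well create more mistakes than it corrects.

7. **Compare mapping and assembly results with Illumina for this species.** Neither route is best everywhere. Snippy on Medaka-polished Flye assemblies can outperform mapping in some bacteria, while SKA2 on assemblies can introduce hundreds of spurious sites.

8. **Review close decisions in polished assemblies.** A few sites can determine whether a colony still groups with the master, so complete this comparison before signing the stability report.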